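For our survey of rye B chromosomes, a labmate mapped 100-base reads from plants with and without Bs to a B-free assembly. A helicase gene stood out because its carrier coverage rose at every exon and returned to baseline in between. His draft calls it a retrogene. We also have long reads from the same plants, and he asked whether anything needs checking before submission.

Most people would run a default long-read alignment and accept its verdict, but that does only half the job. It can expose complete copies whose diverged introns defeated short-read mapping, which is why his peaks cannot establish retrotransposition. Look for carrier excess spanning the gene, with mismatches crowded into introns. However, the same run can overlook an authentic retrogene. Follow it with splice-aware alignment in GMAP, keeping clipped and unmapped candidates, and look for reads linking exons with no intron between them. He should keep the word "retrogene" only with such structural support.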